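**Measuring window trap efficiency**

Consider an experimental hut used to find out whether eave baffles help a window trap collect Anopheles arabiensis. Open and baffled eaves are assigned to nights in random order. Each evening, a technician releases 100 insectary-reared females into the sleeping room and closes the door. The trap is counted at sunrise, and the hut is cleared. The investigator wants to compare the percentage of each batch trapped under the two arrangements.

Begin by identifying the denominator. When wild mosquitoes must find their own way indoors, baffles may keep some out. The trap's share of the combined trap and room collection can then grow simply because the room holds fewer, and absolute counts must settle the interpretation. Reports of that effect vary among laboratories, so check it locally whenever entry is voluntary.

Here, a known number starts inside the hut. The baffles cannot alter how many enter, and the ordinary comparison of percentages is appropriate.

For each night, divide the trap count by the number released. Compare the arrangements by binomial regression, with eave arrangement as the predictor, allowing for extra variation between nightly batches. Report both percentages and their difference, with a confidence interval. Keep mosquitoes that escaped in the denominator, since they were available to be caught.

With batches of 100, each percentage point represents one mosquito in the trap. A clearly higher percentage with baffles therefore means that they improved the capture of mosquitoes already indoors.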